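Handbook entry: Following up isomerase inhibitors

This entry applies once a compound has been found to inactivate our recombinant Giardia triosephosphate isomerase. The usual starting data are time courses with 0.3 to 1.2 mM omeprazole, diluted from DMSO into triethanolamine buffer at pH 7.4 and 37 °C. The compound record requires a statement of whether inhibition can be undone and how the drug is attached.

The drug is never acidified in this procedure, so the gastric disulfide cannot be assumed. Cysteine may instead bond to benzimidazole C2, giving a thioether that DTT cannot break.

1. Prepare a parallel reaction with acid-activated drug at the same final pH, because pH history may decide the linkage.
2. Give separate aliquots 5 mM DTT near 75%, 50% and 20% activity, and leave one without. Early additions help separate stable adducts from gradual damage.
3. Score reversal only if activity increases, because quenching unreacted drug is enough to flatten the curve.
4. Measure thiols in SDS with Ellman's reagent before and after a 15-minute reduction. Centrifuge, desalt and redetermine protein first, since precipitation and leftover DTT distort the count.
5. Enter "likely disulfide" if both measures recover, "possible structural damage" if only thiols do, and "suspected reduction-resistant adduct" if neither does. Expect the last for unacidified drug.
6. Repeat the reduction in denaturant, which would expose a buried disulfide. Mark any C2 assignment as provisional, because its support is largely indirect.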